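How can an ineffective treatment appear to work? In fly wing discs, slow-growing Minute cells cover more tissue in females than in males, for unknown reasons. A treated sample that happens to contain more females can therefore look rescued.

Similarly, a young minipig's skull remodels over a brain that grows little. Months after labeling, the surgical opening shows different cortex, and sites now under bone mimic failed expression. Both comparisons quietly exchange what is being observed.

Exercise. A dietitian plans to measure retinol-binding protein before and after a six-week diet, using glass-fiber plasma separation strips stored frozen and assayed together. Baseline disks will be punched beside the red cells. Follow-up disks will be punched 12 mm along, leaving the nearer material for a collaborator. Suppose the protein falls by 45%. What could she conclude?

Solution. The punch, like the skull opening, frames different material at the second visit, and the high-reading baseline corresponds to the female-rich sample. Which end reads high has to be learned by measurement: the first 5 mm past the red cells can give nearly twice as much protein per area as the rest. Nobody knows why. Position alone could produce her entire fall, so she could not credit the diet.

Unlike sex, position is continuous, and recovery keeps declining gently farther out. After checking her device's profile, she should discard the first 5 mm and extract the whole 5 to 20 mm piece at both visits. She should correct remaining strip-wide offsets by normalizing to total protein, and report raw values too, because dieting might change that total.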